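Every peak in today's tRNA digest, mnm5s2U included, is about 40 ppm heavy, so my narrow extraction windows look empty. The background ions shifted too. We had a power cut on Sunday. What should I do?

Recalibrate the mass analyser. A common 40 ppm shift in both analytes and background ions points to the mass axis, most likely because the power cut disturbed temperature control or the instrument restarted with an old calibration. Your digest is probably fine, and today's data are probably recoverable.

First pause the queue and freeze the remaining digest, since thiouridines do not keep well. Check that vacuum and analyser temperature are at their usual values, that the correct tune and calibration files are loaded, and that any lock mass supply is running. If the instrument vented or has only just been restarted, let it settle, typically overnight or longer, because a calibration made while it warms up will drift again.

Then run the full mass calibration with fresh calibrant in the polarity and mode you use. Inject a nucleoside standard mix and repeat it an hour or two later. If both are within your usual tolerance, typically 5 ppm, with normal resolution and intensity, carry on. Lock mass correction alone may fail because 40 ppm can lie outside its search window.

To see today's peaks, centre your narrow windows 40 ppm higher. Protonated mnm5s2U, normally m/z 304.096, should be near 304.108. Then recalibrate a copy of the files using known ions across the range, such as adenosine at 268.1040 and guanosine at 284.0989 plus identified background ions, and verify against a peak you did not use for the correction. Check early and late runs separately in case the offset was drifting. Avoid quantifying with very wide windows, which admit interferences, and rerun any narrowly isolated MS/MS if signals look weak.

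If calibration fails, the error returns, or vacuum or resolution stays poor, call the service engineer with the logs. It is also worth checking whether the sample freezer and autosampler warmed up on Sunday.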